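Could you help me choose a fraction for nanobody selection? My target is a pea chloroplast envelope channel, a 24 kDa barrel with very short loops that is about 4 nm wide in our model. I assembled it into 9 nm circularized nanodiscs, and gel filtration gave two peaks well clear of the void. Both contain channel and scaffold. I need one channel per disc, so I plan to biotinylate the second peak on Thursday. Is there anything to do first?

Two of your barrels span 8 nm, and a 9 nm disc offers only about 7 nm of bilayer. A pair would have to squeeze into an oval with little lipid. Since the closed belt cannot lengthen, that particle may be more compact than a single-channel disc, so your second peak could be the pairs.

Estimate the lipid count as N = 2(A − nP)/0.6, with an enclosed area A of 38.5 nm², n channels, and a footprint P of 12.6 nm², pore included. That gives about 85 lipids with one channel and at most 45 with two. The extra barrel adds 24 kDa while expelling nearly 30 kDa.

Treat the first peak as your likely target, but postpone biotinylation, because evidence for this reversed order is limited. Pool the peaks separately and count barrels in cryo-EM class averages. Meanwhile, run a gel with standards of both proteins and double the molar ratio of channel to scaffold to get copies per disc. Tight discs may also alter conformation, so consider a roomier scaffold for selecting binders.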